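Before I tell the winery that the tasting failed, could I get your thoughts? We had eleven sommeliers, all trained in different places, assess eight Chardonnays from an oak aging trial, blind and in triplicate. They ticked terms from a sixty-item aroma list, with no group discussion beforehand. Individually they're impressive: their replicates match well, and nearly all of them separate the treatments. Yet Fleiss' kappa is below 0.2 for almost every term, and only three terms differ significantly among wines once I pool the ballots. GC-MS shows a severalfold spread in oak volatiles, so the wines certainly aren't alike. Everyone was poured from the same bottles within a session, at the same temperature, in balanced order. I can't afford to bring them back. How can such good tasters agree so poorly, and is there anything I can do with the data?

The tasting probably worked. Sommeliers trained separately often give one aroma different names, so the same oak gets ticked as vanilla, toast or coconut, splitting the votes and lowering kappa.

Build a wine-by-term table for each taster, averaging replicates. Calculate Euclidean distances for the 28 wine pairs and correlate them between tasters, shuffling wine labels to estimate chance. This compares how they arrange the wines without requiring shared words. Recheck within any clusters, since one obvious split can produce high agreement alone. Run multiple factor analysis with each taster as a block, check RV coefficients with permutation tests, then compare the consensus map with your treatments and oak volatiles.

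For descriptions the winery can use, merge terms into aroma wheel families, defined before retesting.

If the individual maps also disagree, tasters are probably attending to different aromas. Report any subgroups alongside the individual results, which already show that the treatments are distinguishable.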